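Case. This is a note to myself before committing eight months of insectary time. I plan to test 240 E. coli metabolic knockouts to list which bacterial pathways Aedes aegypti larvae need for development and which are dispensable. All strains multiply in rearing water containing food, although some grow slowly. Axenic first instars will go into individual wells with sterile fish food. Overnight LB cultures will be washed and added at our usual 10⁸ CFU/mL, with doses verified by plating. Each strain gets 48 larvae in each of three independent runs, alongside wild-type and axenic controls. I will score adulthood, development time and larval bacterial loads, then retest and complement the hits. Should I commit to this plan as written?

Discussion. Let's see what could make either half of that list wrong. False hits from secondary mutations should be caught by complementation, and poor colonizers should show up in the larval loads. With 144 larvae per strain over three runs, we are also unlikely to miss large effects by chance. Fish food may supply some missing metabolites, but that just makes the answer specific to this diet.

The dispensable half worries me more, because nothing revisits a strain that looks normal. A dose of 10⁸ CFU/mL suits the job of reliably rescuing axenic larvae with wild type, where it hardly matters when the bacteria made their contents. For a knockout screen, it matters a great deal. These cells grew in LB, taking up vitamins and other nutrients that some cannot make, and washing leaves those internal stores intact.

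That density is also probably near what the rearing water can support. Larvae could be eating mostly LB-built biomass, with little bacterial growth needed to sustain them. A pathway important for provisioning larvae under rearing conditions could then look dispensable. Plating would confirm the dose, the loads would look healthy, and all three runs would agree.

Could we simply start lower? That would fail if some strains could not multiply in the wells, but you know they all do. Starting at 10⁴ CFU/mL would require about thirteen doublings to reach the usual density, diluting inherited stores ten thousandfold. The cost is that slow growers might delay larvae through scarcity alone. Which error could we recover from, though? A slow grower that delays larvae becomes a hit, shows low counts and gets examined again. A mutant rescued by its inoculum goes on the dispensable list and stays there. Nor could a few trial knockouts show that the heavy dose is safe, since masking may affect only certain pathways and we cannot tell which in advance. That favours starting low for all 240.

So do not commit as written. Screen every strain from about 10³ CFU/mL, which cuts the carryover another tenfold and costs only three or four more doublings. First check that wild type reliably brings larvae to adulthood from that dose, and use the lowest higher dose that works if it does not. Then follow bacterial counts in the water alongside your larval loads. A mutant that reaches normal numbers yet supports development poorly is a good candidate for a metabolic contribution, while one that stays scarce should be listed as unresolved.

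Keep 10⁸ CFU/mL as a rescue comparison when you retest and complement the hits. I cannot say how many defects that dose would hide, but normal development there alone would not justify calling a pathway dispensable.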